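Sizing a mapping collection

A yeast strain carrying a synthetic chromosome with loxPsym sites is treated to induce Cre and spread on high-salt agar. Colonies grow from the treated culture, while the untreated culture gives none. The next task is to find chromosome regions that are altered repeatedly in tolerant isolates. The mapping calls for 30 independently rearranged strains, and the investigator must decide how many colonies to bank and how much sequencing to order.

Select for salt tolerance and a heritable Cre record together, such as an inversion activating LEU2, and size the collection from genotypes. Blank untreated plates cannot reveal background within the induced culture, where cells escaping recombination are favored. Without a reporter, limited evidence suggests that 30 colonies might supply only about ten rearranged strains.

Test random isolates by PCR across loxPsym sites, and sequence several negatives. If p is the PCR-positive fraction and q the rearranged fraction of sequenced negatives, then f = p + (1 − p)q. Bank at least 30/f colonies, allowing extra for uncertainty and siblings.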